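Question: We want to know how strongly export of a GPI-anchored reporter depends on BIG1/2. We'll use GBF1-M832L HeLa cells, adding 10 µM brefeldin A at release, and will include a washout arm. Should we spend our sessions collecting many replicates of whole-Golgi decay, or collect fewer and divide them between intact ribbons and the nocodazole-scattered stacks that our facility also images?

Best answer: People will warn about irreversible drug damage, but your washout arm tests for that. The choice really turns on whether the outcome has a second source once you block the first. If so, the blocked route is undervalued, and replication only makes the underestimate more precise. A fungus lacking its fungicide sensor, for instance, still mounts a stress response at very high doses, through an unknown bypass that makes the sensor seem less necessary.

With BIG1/2 inhibited, cargo still escapes the ribbon in microtubule-dependent, apparently unsorted tubules. You would see only about a twofold slowdown and infer a modest dependence.

Take the second option. Apply 10 µM nocodazole four hours before release, maintain it, and include uninhibited controls in both conditions. With microtubules gone, expect controls to export while inhibited cells show no exit for two hours, so report the fraction retained. Washing out brefeldin A after an hour should restart export. Use the ribbon movies to examine the carriers, looking for excess cargo-bearing tubules in the inhibited cells.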